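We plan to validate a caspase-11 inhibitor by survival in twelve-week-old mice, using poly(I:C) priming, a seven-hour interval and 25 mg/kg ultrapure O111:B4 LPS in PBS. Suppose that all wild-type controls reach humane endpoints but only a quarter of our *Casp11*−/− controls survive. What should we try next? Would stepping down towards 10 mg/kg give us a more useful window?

**Best answer:** You would be tuning an assay solely for separation between two controls. Weakening a stimulus can make the response depend on help that a stronger stimulus does without, so the window widens while the number of ways to score a hit grows.

Here the help comes from TLR4. At 10 mg/kg, a compound that only blocks that receptor could rescue your mice and be credited with inhibiting caspase-11.

Poly(I:C) alone doesn't free lethality from TLR4, and a quarter surviving is about what to expect from caspase knockouts at a dose that does. Your next step is therefore to add primed *Tlr4*−/− mice and follow them beyond 48 hours. Keep the lowest dose at which they reliably succumb, searching near 25 mg/kg, although colonies may differ. If *Casp11*−/− mice have no advantage there, survival cannot isolate the enzyme. If they do, accept the narrow window, allow roughly 25–30 mice per group, and check that your compound also protects animals lacking TLR4.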